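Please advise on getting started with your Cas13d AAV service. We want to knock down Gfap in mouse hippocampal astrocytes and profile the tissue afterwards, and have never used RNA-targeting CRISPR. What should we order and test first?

Start with plasmids, and order virus only once you have working guides. I can't confirm stock, prices or lead times here, so request those with your quote.

Test four to six guides against exons shared by the main Gfap isoforms, plus a non-targeting guide, in primary mouse astrocytes. Neuro-2a cells cotransfected with Gfap are easier, but need a ubiquitous Cas13d promoter. Keep two guides giving at least 70% knockdown by qPCR.

Gfap is abundant, making collateral RNA cleavage a real risk, so start with hfCas13d (high-fidelity CasRx). Standard CasRx and even the high-fidelity DjCas13d can distort expression profiles while RNA integrity looks good. Besides viability and rRNA, check whether Gfap guides dim a co-expressed fluorescent reporter relative to the non-targeting guide. The enzyme ranking varies between labs and may not hold with AAV, so repeat the reporter check in your mouse pilot.

Then order AAV5 carrying GfaABC1D-driven, HA-tagged hfCas13d and a U6 guide, which fits in one vector, along with a matched non-targeting virus and a separate reporter virus. PHP.eB given intravenously is an alternative for brain-wide delivery in C57BL/6 mice.

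Pilot two doses, around 5 × 10⁸ and 2 × 10⁹ vector genomes in 0.5 to 1 µL per site, in three or four mice each. Include vehicle injections, because the needle itself raises GFAP. At four weeks, measure Gfap RNA and stain for HA, GFAP, Sox9, NeuN and Iba1. The protein turns over slowly, so it may need six to eight weeks to fall.

For profiling, use about six mice per group and enrich for astrocytes, since bulk tissue dilutes their response. Confirm key hits with a miRNA-based shRNA, and switch to it if collateral damage persists.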